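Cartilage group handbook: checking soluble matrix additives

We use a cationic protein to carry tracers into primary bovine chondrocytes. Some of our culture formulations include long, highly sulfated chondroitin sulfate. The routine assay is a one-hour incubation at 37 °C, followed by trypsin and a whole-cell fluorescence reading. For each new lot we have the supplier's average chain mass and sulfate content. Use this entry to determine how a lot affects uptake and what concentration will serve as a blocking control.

Do not assume that a little additive gives a little blocking. Like heparin, highly sulfated chondroitin can multiply uptake when protein outnumbers its binding sites, then suppress it at higher doses. The likely cause of the rise is endocytosis of large complexes.

1. **Work out R, the moles of protein per mole of chains.** Chain µM equals µg/mL divided by kDa. Mass concentration alone hides which partner is in excess.

2. **Find n, the number of proteins one chain holds.** Use calorimetry, or roughly divide the chain's total negative charges by the protein's net charge. Use this lot's specifications, because the familiar figure of 55 charges belongs to 12 kDa heparin.

3. **Run a dose series before committing to replicates.** This step matters most. Include protein alone and R values near 10n, 3n, n, n/3 and n/10. Choose a blocking dose from n/3 or lower once you see it inhibit. Protein excess makes a rise possible, but low doses can also inhibit, and findings vary between labs.

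4. **Take dynamic light scattering readings of protein alone and of low-dose and high-dose mixtures.** These show whether particles coincide with extra uptake. Leave dosing solutions unfiltered and unspun so that cells receive what you measured.

5. **Retest every stimulating dose at 4 °C.** Endocytosis stops, so the rise should turn into inhibition. Include a cold protein-only well, because the baseline drops too.

6. **Try a short fragment, around 20 sugars, at 37 °C.** Chains that cannot aggregate the protein should give no rise.

7. **Record aggregate endocytosis only if steps 4 to 6 agree.** Do not log it as improved cytosolic delivery, because our reading includes endosomes. Entry may still depend on surface heparan sulfate, so use heparinases to settle that separately.

The evidence behind this explanation is thin, and some proteins may simply be competed off. Repeat the series whenever the label, serum or protein concentration changes, since each may move the crossover.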